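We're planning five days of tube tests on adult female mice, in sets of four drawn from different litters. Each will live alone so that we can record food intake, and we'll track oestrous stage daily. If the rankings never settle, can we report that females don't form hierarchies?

Not from that design. Your subjects meet only while being scored, and a momentary contest may expose dominance without being able to produce it. Instability could therefore reflect a missing opportunity.

Even males can keep reversing for a week when they are singly housed strangers, probably because the tube provides so little territorial contact. Reports conflict, and extending this to females is conjecture, but you risk blaming sex for an effect of your procedure.

Male ranks can stabilise after home-cage encounters, so test that route. Have each female host every other member of her set for 30 to 60 minutes, then run two tube round robins a day for at least a week. Include time-matched tube-only sets, and males under both procedures. See whether relative defensiveness predicts low rank, as it does in matched males, where attacks and weight don't. Judge each set against coin-flip simulations, and require four round robins with the same order before calling it stable.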